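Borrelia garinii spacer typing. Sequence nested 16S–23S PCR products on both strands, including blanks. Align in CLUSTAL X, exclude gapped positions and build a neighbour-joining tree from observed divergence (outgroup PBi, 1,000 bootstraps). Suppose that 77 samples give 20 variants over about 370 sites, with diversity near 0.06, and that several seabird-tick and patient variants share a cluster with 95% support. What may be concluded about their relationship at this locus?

One thing to weigh is whether the cluster belongs to the sequences or to neighbour-joining. Bootstrapping tests consistency across sites, so it would not expose a bias in the method. But a diversity of 0.06 means about 22 differences between a typical pair, and correcting for multiple substitutions would raise that distance only to roughly 0.063. Saturation and long-branch attraction should be minor. Another method might rearrange weak branches, but is unlikely to dissolve one with 95% support.

Nested PCR also makes carry-over worth considering, since it could put the same sequence into tick and patient samples. However, contamination would produce identical copies, and would not readily create several distinct, related variants confirmed on both strands. Provided your blanks are clean, it is an unlikely explanation for the cluster.

Excluding gaps discards indel information, which can merge variants that really differ. That limits fine resolution and any claim of identity, but the substitutions supporting the group remain.

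You can conclude that these seabird-tick and patient variants form a well-supported group of closely related spacer sequences, and that the two sources do not separate into distinct lineages at this locus. That is consistent with shared ancestry and with past or continuing exchange between marine and terrestrial cycles. It does not establish the direction or timing of exchange, or that the patients were infected by seabird ticks. Because Borrelia recombines, extending the relationship to whole strains would need additional loci.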